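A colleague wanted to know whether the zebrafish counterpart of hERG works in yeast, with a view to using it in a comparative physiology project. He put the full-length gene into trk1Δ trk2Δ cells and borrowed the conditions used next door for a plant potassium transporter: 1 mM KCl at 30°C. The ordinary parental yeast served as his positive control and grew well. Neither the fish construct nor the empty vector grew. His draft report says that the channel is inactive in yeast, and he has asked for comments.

The conclusion does not follow, because a working channel of this family could give exactly this result. Human full-length hERG rescues the strain at about 5–10 mM KCl and fails at 1 mM, a level suited to efficient uptake proteins. Yeast's membrane potential is estimated at around −200 mV, which probably keeps a depolarisation-activated channel mostly closed, although that explanation is untested. The parental control cannot vouch for the medium, since its intact transporters let it grow on trace potassium.

He should repeat the work with potassium just below the level at which empty-vector cells begin to grow, found as follows.

1. Prepare the actual assay base with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. It should induce expression and be buffered to pH 6.0 without potassium. Ammonium, pH and contaminating potassium can all move the threshold.
2. Pregrow the fish construct and empty vector in 100 mM KCl, ideally alongside human hERG. Wash thoroughly and inoculate at OD 0.05.
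3. Record for four to five days at room temperature. Use 30°C only after verifying rescue there.
4. Take each growth rate as the slope of ln(blank-corrected OD) against time, and subtract the empty-vector rate from the channel's at every concentration.
5. Keep the concentration with the largest reproducible difference at which empty vector stays nearly flat. If both strains are flat there but grow at 100 mM, go higher. If both grow, go lower.
6. Check for similar growth at 100 mM, since a deficit suggests toxicity or an unhealthy culture. Score any later mutants against both controls at the chosen concentration, including a known inactive allele.

The human window rests on limited evidence from codon-optimised, high-copy expression, and other laboratories' results are mixed. The fish channel may behave differently, so his report should wait for its own titration.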